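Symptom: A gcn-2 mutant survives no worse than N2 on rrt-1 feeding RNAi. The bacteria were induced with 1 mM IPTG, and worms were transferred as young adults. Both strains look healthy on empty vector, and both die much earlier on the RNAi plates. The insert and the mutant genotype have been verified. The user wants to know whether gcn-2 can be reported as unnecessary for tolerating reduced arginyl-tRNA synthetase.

Likely cause: The knockdown may be too strong to reveal sensitivity. GCN-2 appears to cushion a partial shortage of this enzyme but not a drastic one.

Remedy: Lower the induction before reporting a negative result.

1. Grow HT115 overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with ampicillin only.
2. Induce equally dense cultures for three hours with 0.1, 0.25 or 1 mM IPTG. Replace stock 1 mM plates with dose-matched ones, bearing in mind that plate IPTG needs its own calibration.
3. Keep the condition that trims N2 adult survival modestly, by around 15–20% of mean lifespan. This choice matters most, since losses near 40% can erase the difference.
4. Retest both strains, including vector controls induced the same way. Compare treated curves by log-rank test, along with each strain's proportional loss.
5. Measure rrt-1 transcript by qRT-PCR to exclude unequal silencing.

Expect a gap of only about a tenth of lifespan, so use generous numbers of worms. If neither strain responds, raise the IPTG. The best dose is not established, and every new clone needs its own pilot.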